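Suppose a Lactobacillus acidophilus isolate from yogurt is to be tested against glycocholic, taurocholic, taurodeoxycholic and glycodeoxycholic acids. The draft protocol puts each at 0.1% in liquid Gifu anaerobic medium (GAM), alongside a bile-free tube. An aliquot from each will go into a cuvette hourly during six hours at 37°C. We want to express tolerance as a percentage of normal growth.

Within the instrument's linear range, OD600 = B + kC, where B is background, C is the aliquot's cell density and k is a scattering factor. Write C = fN, where N is the tube's true density and f describes sampling bias. If k is similar between tubes, then:

100 × blank-corrected treated OD / blank-corrected control OD = 100 × (fN)treated / (fN)control.

This gives relative growth when f is 1, as in mixed liquid. But GAM with 0.1% glycodeoxycholic acid can set gradually, leaving f unknown and eventually preventing sampling. Subtracting B cannot remove f, and colony counts inherit it.

The design must therefore preserve flow. Use 0.05% glycodeoxycholic acid for the six hours. Keep the others at 0.1%, including taurodeoxycholic acid, which stays usable despite having the same core. For direct comparison, also run all four near 1 mM.

Gelling is sparsely documented, so first tilt and pipette sterile and inoculated tubes hourly for six hours. Reject any condition that thickens and retry it lower. Finally, N includes dead cells, so confirm killing by plating.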